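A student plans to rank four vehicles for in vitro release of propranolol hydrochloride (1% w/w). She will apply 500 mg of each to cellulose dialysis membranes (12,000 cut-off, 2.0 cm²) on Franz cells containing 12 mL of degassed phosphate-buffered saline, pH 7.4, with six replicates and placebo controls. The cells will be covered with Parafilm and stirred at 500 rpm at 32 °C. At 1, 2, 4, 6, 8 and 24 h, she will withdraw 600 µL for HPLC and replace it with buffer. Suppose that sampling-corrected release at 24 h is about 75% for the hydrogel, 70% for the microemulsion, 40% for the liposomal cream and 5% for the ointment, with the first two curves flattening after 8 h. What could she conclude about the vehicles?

Let's start with the mass balance. Each cell receives 5 mg of drug, so complete release into 12 mL would give about 0.42 mg/mL. Could the flattening mean that the receptor is saturating? At 75% release we have only about 0.3 mg/mL. Propranolol, with a pKa near 9.5, is about 99% ionised at pH 7.4 and dissolves to at least several mg/mL. Its solubility would have to be roughly ten times lower to impose that plateau, so we can set saturation aside.

Next we look at the donor. It has lost most of its drug by the time the fast curves flatten, so we expect them to slow. With equal affinity for vehicle and buffer, the volumes would allow about 96% release. Levelling off at 70–75% suggests some retention by the vehicle, which is itself a formulation property.

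Could the membrane be setting the rate? Propranolol is far below the cut-off, although membrane resistance may still compress the difference between the two fastest vehicles. It cannot explain 40% or 5% when the same membrane passes 75%.

She can therefore rank release as hydrogel about equal to microemulsion, both above the liposomal cream, with the ointment far behind. We would not separate the first two on five percentage points near their plateaus, and would use the early samples to compare their rates. This ranks release under these conditions, while delivery through skin is a separate measurement.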